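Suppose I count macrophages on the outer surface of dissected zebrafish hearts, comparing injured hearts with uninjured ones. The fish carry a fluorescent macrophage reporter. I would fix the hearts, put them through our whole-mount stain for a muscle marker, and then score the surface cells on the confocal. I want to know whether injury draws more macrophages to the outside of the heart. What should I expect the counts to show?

I might see more on injured hearts, but I cannot predict the gap, because I would be counting only the cells that stay on through a long stain. On fixed Drosophila wing discs, washing changes this kind of comparison. Counts range widely without washes. After three or four gentle ones, wildtype discs have lost most of their hemocytes and discs with competing clones have kept more, and with further washing those decline too. Labs do not all get that result, and for injured fish hearts it is only a risk to test.

I will fix injured and uninjured hearts together and count reporter cells before any washing, after four and ten gentle washes, and after four vigorous ones. I will also count after the full stain. A constant injured-to-uninjured ratio would mean that washing is not generating the difference. A rising ratio would suggest unequal retention, which I should not equate with recruitment. A gap that fades late would warn me against believing a negative from stained hearts.

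I will choose the processing from that series, keep it identical across fish, and show unwashed numbers with the final ones.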